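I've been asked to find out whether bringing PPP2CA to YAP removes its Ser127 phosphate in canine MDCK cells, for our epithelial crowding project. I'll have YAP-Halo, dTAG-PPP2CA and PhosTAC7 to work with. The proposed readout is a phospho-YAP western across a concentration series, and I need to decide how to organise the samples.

Above all, I must measure total YAP-Halo in every sample and divide the Ser127 signal by it. A housekeeping band only tells me about loading, so it would let vanishing YAP pass for phosphate removal.

My concern comes from TFEB-Halo in U2OS cells. There, PhosTAC7 and HDPIC, intended to recruit dTAG-PPP2CA, leave less target at higher doses and produce no dephosphorylation shift. For TFEB the answer is bromoTAG and dTAG with BDPIC. I can't assume that the loss carries over to YAP in dog cells, so I'll check this pairing before replacing it.

Cells with YAP-Halo and no tagged phosphatase will get vehicle or my highest concentration for the intended duration. I'll run them side by side and measure the whole YAP-Halo signal, smear included, against a loading control. A decrease would reveal depletion that needs no recruitment.

The main series also gets a catalytically dead H118Q arm. If YAP is preserved, and its phospho/total ratio drops only with PhosTAC7 plus working PPP2CA, I'll stay with Halo.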